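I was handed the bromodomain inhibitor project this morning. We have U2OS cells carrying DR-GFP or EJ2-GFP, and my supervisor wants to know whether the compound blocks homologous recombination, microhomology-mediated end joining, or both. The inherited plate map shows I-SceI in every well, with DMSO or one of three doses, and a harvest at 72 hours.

I should duplicate the whole plate without I-SceI, keeping both lines, every dose and the harvest time. A BET inhibitor can light up EJ2-GFP on its own, filling in the signal that inhibited repair takes away. That precedent is narrow, so I need to see whether ours does it.

If those wells match DMSO, the original comparison is reasonable. If they are appreciably greener, I'll withhold any pathway claim and transfect non-replicating reporters linearized in vitro. At 24 hours, I'll compare cut-to-intact plasmid signal ratios, corrected for transfection, between drug and DMSO.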